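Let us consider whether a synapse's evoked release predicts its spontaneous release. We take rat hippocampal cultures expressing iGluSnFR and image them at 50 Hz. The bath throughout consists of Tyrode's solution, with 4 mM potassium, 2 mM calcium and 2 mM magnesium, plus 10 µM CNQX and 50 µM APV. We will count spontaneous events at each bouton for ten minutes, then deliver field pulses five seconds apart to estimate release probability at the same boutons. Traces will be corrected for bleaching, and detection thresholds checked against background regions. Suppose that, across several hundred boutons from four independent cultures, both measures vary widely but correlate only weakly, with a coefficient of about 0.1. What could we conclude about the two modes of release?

The signal begins with vesicle fusion, so the first question is what triggered each event counted as spontaneous. Without tetrodotoxin, some could follow action potentials. However, CNQX and APV remove the excitatory transmission that drives most firing in these cultures, and 4 mM potassium with 2 mM each of calcium and magnesium gives little encouragement to intrinsic firing. Any remaining spikes would tend to show up as synchronous events along an axon. They would also release glutamate in proportion to each bouton's evoked probability, tending to raise the correlation. Contamination is therefore an unlikely explanation for a value of 0.1.

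Released glutamate then binds the sensor, diffuses away or is taken up. The antagonists do not prevent iGluSnFR from reporting it, and both modes are read by the same sensor at the same site. Dim boutons will lose events of both kinds, and crowded ones may gain both from neighbours, which again tends to make the measures agree.

Finally, events become counts, and sampling noise does weaken correlations. At a rough rate of one event per minute, a bouton supplies only about ten spontaneous events, and release probability also carries binomial error. Yet even if half the variance in each measure were noise, the underlying correlation would be only about 0.2. Concealing a true value of 0.7 would require about 85% of the variance in both to be noise, which is unlikely given wide variation and a few dozen pulses. Five-second spacing leaves little facilitation or depression to distort the estimate.

The reasonable conclusion is that, under these conditions, a bouton's evoked release probability is a poor predictor of its spontaneous rate. This supports at least partly separate control of the two modes, although it does not by itself establish separate vesicle pools or fusion machinery.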